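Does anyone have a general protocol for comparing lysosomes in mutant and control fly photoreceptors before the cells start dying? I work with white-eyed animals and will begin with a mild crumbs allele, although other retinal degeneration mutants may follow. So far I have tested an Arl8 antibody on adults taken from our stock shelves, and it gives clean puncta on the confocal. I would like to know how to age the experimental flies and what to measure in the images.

**Best answer:** Your biggest decision is the lighting. For mild crumbs, alternate 12 hours at 2,100–2,500 lux with 12 hours of complete darkness, reading the meter where the vials sit.

Shelf lighting seems kinder to unpigmented eyes, but it may be roughly ten times too weak. The Arl8 change is light-dependent, and even the normal control pattern is dependable only with bright days. Let the nights provide the protection, which keeps this mutant's retina intact for ten days. Leaving the lamps on erases the contrast, because controls then develop clusters.

Use a diet with carotenoids and expose adults for five days at 25°C. Collect both genotypes around the sixth hour of light and stain them side by side, including phalloidin to establish that the rhabdomeres are undamaged.

Tune the lamps by looking at your controls. You want Arl8 lined up along the rhabdomere bases. If you see neither lines nor many clusters, try more light. If big clusters abound, reduce exposure or look for stray light at night. This check matters because the recipe rests on a single allele in a single laboratory, and its lower limit is unknown.

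Next, draw around lengthwise ommatidia without using the Arl8 channel, in planes at least 1 µm apart. Set the threshold at the region's mean plus five standard deviations. Express each stack's average spot size and intensity relative to the same experiment's control mean, and combine stacks from each retina. Number and aspect ratio won't help. The mutant's excess should vanish in dark-housed or carotenoid-deprived siblings.

Pilot brightness and duration afresh for your later mutants. Strong Vps26, rdgC or culd alleles can suffer rhabdomere damage within ten days at 1,200–2,000 lux even with nights, whereas room light can reveal other defects, such as rhodopsin retention in norpA.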